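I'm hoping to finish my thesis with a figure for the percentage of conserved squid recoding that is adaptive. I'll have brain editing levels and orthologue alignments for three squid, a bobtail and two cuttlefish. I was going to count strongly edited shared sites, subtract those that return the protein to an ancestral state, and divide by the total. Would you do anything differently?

I'd skip the subtraction. An ancestor living with G doesn't show that editing is only a stand-in today. My bet is that some of these sites are worth keeping editable, but your ratio can't reveal that.

First see whether old recoding sites become G less often than synonymous edited ones. Labs come out on both sides, so drop species in turn, and separately tighten your definition of ancestral editing. Make those calls from at least two species off the tested path, one of them descended from the ancestor.

My first try after that would be to assume every site just wants A or G. Count recoding and synonymous sites above 10% editing (N, S) and below 5% (Nw, Sw). At most NA = S × Nw/Sw want A. Predict NA × RN + (N − NA) × RS substitutions, using nonsynonymous (RN) and synonymous (RS) A-to-G rates at equally conserved unedited adenosines in edited genes. Simulate with sampling error, for backgrounds within and beyond 200 bases, under several trees and cutoffs.

If actual substitutions stay too few, conclude that the set supports useful editability. If the deficit goes away or reverses, write that up and give no percentage.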